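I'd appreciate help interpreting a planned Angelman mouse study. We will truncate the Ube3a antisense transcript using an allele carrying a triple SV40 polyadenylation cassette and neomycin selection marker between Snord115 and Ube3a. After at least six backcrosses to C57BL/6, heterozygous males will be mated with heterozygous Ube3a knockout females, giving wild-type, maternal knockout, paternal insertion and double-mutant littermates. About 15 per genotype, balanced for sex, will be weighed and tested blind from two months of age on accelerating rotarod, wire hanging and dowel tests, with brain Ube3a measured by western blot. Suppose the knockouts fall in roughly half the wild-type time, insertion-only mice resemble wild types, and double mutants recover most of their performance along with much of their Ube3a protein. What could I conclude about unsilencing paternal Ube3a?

Your key comparison is between double mutants and maternal knockouts. Both lack a functional maternal allele, so the recovered protein must come from the paternal copy, and blind testing of backcrossed littermates makes background or handling an unlikely explanation for the better performance.

Could the neomycin cassette improve coordination on its own? It would have to nearly double the time to fall, yet insertion-only mice carry the same paternal cassette and perform like wild types, including on an accelerating rotarod, which leaves room to do better. A large benefit confined to knockouts but unrelated to their restored Ube3a is far-fetched. If the cassette helps interrupt the antisense transcript, that is simply part of the intended mechanism.

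You could therefore conclude that truncating the antisense transcript unsilences paternal Ube3a enough to restore much of the brain protein and correct most of the motor deficit on these tests, in mice carrying the insertion from conception.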